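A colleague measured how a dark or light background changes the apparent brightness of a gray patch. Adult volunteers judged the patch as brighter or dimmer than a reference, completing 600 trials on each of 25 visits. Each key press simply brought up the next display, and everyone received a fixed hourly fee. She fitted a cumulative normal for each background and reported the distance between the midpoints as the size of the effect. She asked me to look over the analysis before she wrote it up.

Most people would start by comparing fitted midpoints, and here that is correct. Lengthy testing becomes a problem when rewards or feedback favor physically accurate answers, because subjects learn a criterion for each background that hides part of the illusion. The remedy in that case is to score answers against a running estimate of their perceptual bias. Her volunteers, however, were never told whether they were right, and their pay did not depend on their choices. Nothing reinforced compensation, and there is no reward boundary to move. I recommended reporting the analysis as it stands.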